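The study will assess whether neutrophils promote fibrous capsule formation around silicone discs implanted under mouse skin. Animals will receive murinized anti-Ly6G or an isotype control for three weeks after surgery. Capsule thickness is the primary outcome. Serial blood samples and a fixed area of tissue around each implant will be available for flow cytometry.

Neutrophil loss alone will not validate the comparison, because this antibody can also expand monocytes, which could influence fibrosis. As evidence from inflamed skin is sparse and may not apply to implants, we will measure both populations directly. Absolute blood and tissue counts, gated independently of Ly6G, will be reported as depleted-to-control ratios with confidence intervals. Any material monocyte gain will trigger a separately controlled repeat using the less potent rat 1A8 or genetic neutropenia. Capsule results will be interpreted only after a regimen demonstrates sustained neutrophil reduction with unchanged monocytes.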